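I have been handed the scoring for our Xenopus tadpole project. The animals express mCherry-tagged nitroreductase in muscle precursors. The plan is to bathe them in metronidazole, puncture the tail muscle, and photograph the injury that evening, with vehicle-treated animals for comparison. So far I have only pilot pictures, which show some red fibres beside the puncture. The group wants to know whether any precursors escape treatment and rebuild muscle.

Before counting, I need to ask how a fibre could become red. We will be killing cells full of mCherry and then tearing the fibres beside them. In larval zebrafish, that combination can briefly label existing fibres, apparently through uptake of released protein. My pilot fibres might never have fused with any precursor, so they establish neither survival nor rebuilding. Vehicle animals will not reveal this, because it takes ablation and injury together.

I therefore need histories. I will collect stacks of the same wounded and intact regions in both groups, at fixed settings, before puncture, a few hours later, and daily for at least three days. I will set aside fibres that were red beforehand. I will also exclude and report those that light up quickly at treated wounds and fade. Only later, lasting label will count as candidate repair, with vehicle tadpoles defining the window.

For survival, I will count intact mononucleate precursors, omitting roaming phagocytes. Uptake is an inference even in zebrafish, so this series must show whether tadpoles share the pattern.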